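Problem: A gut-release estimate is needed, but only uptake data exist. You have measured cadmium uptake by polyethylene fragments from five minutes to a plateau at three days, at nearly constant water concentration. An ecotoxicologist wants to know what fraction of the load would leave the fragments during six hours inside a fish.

Remedy: Secure the rate constant first. Uptake often starts with a diffusion burst, so an exponential forced through zero can look convincing yet inflate k up to about tenfold, exaggerating predicted release. Delete the (0,0) point and fit uptake as q = qe − (qe − q0)exp(−kt), where qe is the plateau and the free intercept q0 absorbs the burst. Keeping the origin restores much of the bias. Then estimate the fraction released into clean surroundings as 1 − exp(−k × 6 h). Treat this as rough, since k remains approximate and gut fluid differs from water.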